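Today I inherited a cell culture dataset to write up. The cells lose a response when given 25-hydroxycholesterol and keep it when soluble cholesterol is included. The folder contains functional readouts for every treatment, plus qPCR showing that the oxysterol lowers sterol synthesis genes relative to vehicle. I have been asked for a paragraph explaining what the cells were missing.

The qPCR omits the rescued cells. I cannot assume they stayed repressed, because cholesterol added alongside this oxysterol can revive SREBP-2 target expression.

I need LDLR, HMGCS1, FDFT1 and DHCR7 measured in matched vehicle, oxysterol, cholesterol and combination cultures. I will scale 2^(−ΔCt) to vehicle, taking ΔCt as target minus reference.

Should repression survive the rescue, I can propose a bypass. Otherwise, replenishment, restarted synthesis and neutralised inhibitor all fit, and my paragraph will say that cholesterol counteracted the treatment, without naming a missing molecule.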